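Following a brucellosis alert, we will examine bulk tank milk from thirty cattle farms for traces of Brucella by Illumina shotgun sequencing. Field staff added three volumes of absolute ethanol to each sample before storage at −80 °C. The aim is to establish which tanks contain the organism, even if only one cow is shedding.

Storage in 75% ethanol might seem to forbid selective host lysis, yet Brucella can retain DNA through both treatments. We will therefore deplete, since total extraction buries rare targets under bovine reads. After pelleting and thorough ethanol removal, material resuspended in PBS will receive HostZERO treatment, followed by bead beating. Losses relative to fresh milk are unknown, so adoption requires pilot splits to show more target reads per million with depletion than without, well above negative milk. Reagent blanks will be sequenced because kit DNA can imitate enrichment, notably of Pseudomonadaceae.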